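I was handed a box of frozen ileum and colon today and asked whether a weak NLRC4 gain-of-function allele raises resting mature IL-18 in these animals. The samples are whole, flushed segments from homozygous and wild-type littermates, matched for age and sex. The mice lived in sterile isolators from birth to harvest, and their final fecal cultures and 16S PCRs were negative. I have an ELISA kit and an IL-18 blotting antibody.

I will compare the genotypes directly in one run, normalizing the ELISA to protein and blotting one mouse per lane for the 18 kDa product. With ordinary colony mice, I would distrust a negative answer, because commensals induce enough IL-18 to bury a weak allele even among littermates. That would call for adding germ-free groups. These animals never had a microbiota, however, so there is no microbial background to remove and nothing to rederive. The routine comparison answers the question, and I will report the difference with its confidence interval.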